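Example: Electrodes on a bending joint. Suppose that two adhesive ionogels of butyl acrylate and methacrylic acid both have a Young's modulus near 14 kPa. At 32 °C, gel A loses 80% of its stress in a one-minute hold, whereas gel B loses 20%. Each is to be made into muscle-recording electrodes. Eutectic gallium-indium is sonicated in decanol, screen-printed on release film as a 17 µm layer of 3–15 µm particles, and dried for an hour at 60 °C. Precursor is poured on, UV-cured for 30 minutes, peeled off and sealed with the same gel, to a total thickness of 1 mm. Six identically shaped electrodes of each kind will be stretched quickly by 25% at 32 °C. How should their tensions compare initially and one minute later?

Each gallium-indium particle has a solid oxide skin, so the printed layer could be stiffer than this very soft gel and carry some of the load. However, it makes up only 1.7% of the thickness. Even if it were five to ten times as stiff as the gel, it would add only roughly 7–15% to the initial tension. The particles also have liquid cores, and their skins rupture on stretching, which limits the load they can hold. Both kinds of electrode share this layer, and its contribution is too small to hide the difference in relaxation.

The two kinds should therefore start at about the same tension. Taking the modulus as applying at this stretching speed, 14 kPa multiplied by a strain of 0.25 gives roughly 3.5 kPa, or about 35 mN per centimetre of width. After one minute, the A electrodes should retain about 20% of that, roughly 7 mN per centimetre, and the B electrodes about 80%, roughly 28 mN per centimetre. The B electrodes will then be pulling about four times as hard.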